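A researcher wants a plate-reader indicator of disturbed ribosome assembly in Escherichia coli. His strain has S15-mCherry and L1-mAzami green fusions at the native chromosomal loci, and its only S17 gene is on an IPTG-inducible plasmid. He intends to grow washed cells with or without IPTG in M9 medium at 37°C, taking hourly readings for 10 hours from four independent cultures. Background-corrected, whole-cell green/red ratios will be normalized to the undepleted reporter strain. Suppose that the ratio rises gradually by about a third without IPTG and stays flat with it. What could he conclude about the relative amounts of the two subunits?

The ratio counts fluorescent proteins wherever they are, so I would first ask whether unbound fusions could distort it. Both S15 and L1 repress their own translation when they lack rRNA to bind, and native-locus fusions retain the regulatory RNA sites. The tags could weaken that feedback, but surplus free S15-mCherry, the likelier result of a small-subunit block, would lower green/red. To create the rise, free L1 would have to accumulate selectively to about a third of the bound pool, which is unlikely when its assembly pathway is not the target.

Depleted cells also grow more slowly than the reference, so fluorophore maturation will not cancel exactly on normalization. However, mCherry generally matures more slowly than the green protein, and slower growth lets it catch up. That too should lower green/red, masking some of the rise. The flat ratio with IPTG also argues against the plasmid or general culture drift being responsible.

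Finally, S15 binds 16S rRNA early and without S17, so stalled precursors remain red for as long as they survive. The measurement can therefore understate the loss of finished 30S subunits.

He can reasonably conclude that S17 depletion leaves less small-subunit material relative to large-subunit material, as expected from defective 30S assembly with turnover of failed particles and reduced S15 synthesis. A rise of a third means about 25% less red per unit green, and the shortage of functional 30S may well be greater. The indicator works, although an exact mature-subunit ratio or absolute amounts would require sucrose gradients with suitable calibration.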